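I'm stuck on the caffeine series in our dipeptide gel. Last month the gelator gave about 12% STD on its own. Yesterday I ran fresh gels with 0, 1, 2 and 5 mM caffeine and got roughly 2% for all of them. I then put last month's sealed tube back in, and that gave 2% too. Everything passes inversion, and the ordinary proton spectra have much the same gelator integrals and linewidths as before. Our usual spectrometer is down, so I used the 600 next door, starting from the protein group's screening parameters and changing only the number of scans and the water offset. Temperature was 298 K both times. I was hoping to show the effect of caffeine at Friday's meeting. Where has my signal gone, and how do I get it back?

The borrowed parameters are almost certainly responsible. Last month's tube lost its STD too, while its ordinary spectrum stayed the same, so keep your samples. Compare the old and new acquisition files, checking these in order:

- The saturation frequency is my first suspect. Protein screens usually irradiate around 0 to −1 ppm, which may saturate your fibres much less efficiently than your old position. Restore the old value in ppm, recalculating any Hz values for the 600. On a Bruker these often sit in a separate frequency list. Keep off-resonance at 40 ppm or beyond, since fibre lines are very broad.
- The saturation may be too short or weak. Screens often use 1 to 2 s at modest power. Match your old duration, pulse shape and field strength in Hz, using a freshly calibrated 90° pulse, because power settings don't transfer between probes. Restore the relaxation delay as well.
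- A protein suppression filter may be on. This spin lock removes broad signals and can cut the contribution from exchanging gelator. Use the unfiltered sequence if that's what you ran before.

The quickest test is to restore everything at once on last month's tube. If you get about 12%, run the series. If you can't retrieve the old settings, start with 50 ms Gaussian pulses for 3 s and no spin lock, then try a few irradiation positions well clear of sharp peaks.

If it stays at 2%, process both datasets identically as (off minus on)/off, checking that the difference and reference have matching scan counts and scaling. Then ask the facility manager to test the sequence on a known sample, such as tryptophan with albumin.

For Friday, rerun all four gels in one session with the old tube as a reference. Include caffeine without gelator to rule out direct irradiation, particularly near its methyl or aromatic signals. Yesterday's flat series doesn't yet tell you whether caffeine has an effect.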